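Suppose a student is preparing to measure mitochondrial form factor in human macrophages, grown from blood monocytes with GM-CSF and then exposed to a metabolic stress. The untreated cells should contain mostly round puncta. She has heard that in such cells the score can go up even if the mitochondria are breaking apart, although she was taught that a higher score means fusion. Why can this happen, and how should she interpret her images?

Form factor measures how far an outline departs from a circle. It is calculated as perimeter²/(4π × area), and a circle gives the lowest possible value, 1. When a resolved tubular network breaks into dots, the score falls, which is the source of the familiar rule. A population that begins as dots has almost no room to fall, and nearly any change of outline moves it upward.

Very different changes can move it equally far. A rod three times as long as it is wide scores about 1.5. So does a circle touching a bud one quarter of its diameter. Separate mitochondria lying too close to be resolved also score above 1, since the software draws one lobed boundary around them.

In GM-CSF macrophages, lactic acid at low pH gives smaller profiles by electron microscopy and, a couple of days later, a higher confocal form factor. Budding during fission is one possible explanation, but with both time and technique differing, early fragmentation followed by true elongation also fits. Separating such readings requires size and shape from the same day.

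Begin by confirming that the control score is near 1. Next, use the existing images to compare object length and area with same-day controls, and examine the high-scoring objects without knowing their treatment. Longer, smooth tubules favor elongation. Small budded or dumbbell forms among smaller fragments favor fission. Vary the threshold as well: clumps that come apart suggest optical merging, although a thin bud neck can also break.

If the picture remains unclear, try live imaging or electron microscopy at the same time point. On micrographs, compare the mean and distribution of maximum Feret diameter, the greatest edge-to-edge distance of each profile. Smaller profiles are consistent with fragmentation, but also with thinner tubules or loss of large mitochondria.

The student should describe a rise as reduced circularity, and favor elongation or fragmentation only where matched sizes and raw shapes support it.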